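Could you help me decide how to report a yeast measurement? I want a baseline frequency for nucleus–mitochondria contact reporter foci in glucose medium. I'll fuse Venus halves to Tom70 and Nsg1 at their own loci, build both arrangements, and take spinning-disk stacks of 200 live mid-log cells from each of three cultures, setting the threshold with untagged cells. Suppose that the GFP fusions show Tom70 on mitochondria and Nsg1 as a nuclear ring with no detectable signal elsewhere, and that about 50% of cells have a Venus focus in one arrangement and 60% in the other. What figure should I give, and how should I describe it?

The quantity sought is the frequency of reporter foci, and the design measures that directly. Untagged cells set the autofluorescence threshold, while stacks capture foci outside the central plane.

One concern is whether the foci belong to the nucleus. The nuclear envelope is continuous with the endoplasmic reticulum, so Nsg1 in peripheral membranes could report ER–mitochondria contacts. To change the interpretation, an undetectable peripheral pool would have to produce the only focus in a substantial share of cells. With Nsg1 seen solely as a nuclear ring and expressed from its own locus, that is unlikely.

A second is that assembled Venus is effectively irreversible and can stabilise encounters, while very brief or small contacts may never yield a visible focus. This could matter considerably for an estimate of contacts in untagged cells. It does not invalidate a baseline for the reporter itself, provided it is named as such.

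The difference between arrangements is also unsurprising, since fragment placement affects protein abundance and assembly efficiency. With 600 cells each, counting error is roughly two percentage points per arrangement, so the ten-point gap may be real. It gives no reason to prefer either value, and pooling them as 55% would hide useful information.

The figure to give is about 50–60%, with both values stated. Suitable wording is: “In mid-log cells grown in glucose, approximately 50% and 60% of cells showed at least one Tom70–Nsg1 split-Venus nucleus–mitochondria contact reporter focus in the two reciprocal arrangements (three cultures each, 200 cells per culture, threshold set with untagged cells).” Each value should be identified by arrangement and accompanied by its spread across cultures. Later experiments should be compared with the baseline for the same arrangement.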